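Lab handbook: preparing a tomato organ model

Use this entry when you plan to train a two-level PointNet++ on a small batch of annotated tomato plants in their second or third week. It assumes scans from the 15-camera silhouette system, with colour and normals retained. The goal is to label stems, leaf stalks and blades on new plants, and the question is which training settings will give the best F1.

The scanner reconstructs a plant from its outlines in 15 views, which also supply 45 colour values per point. Hand labelling is slow, so networks learn from few plants and tend to overfit. Heavy coordinate jitter largely prevents this.

1. Keep training, validation and test plants separate, so that tuning cannot inflate the final score.
2. Centre each cloud and set its height to span 0 to 1. This makes noise a fraction of plant height.
3. Displace each training point with independent Gaussian noise. Cover σ = 0, 0.005, 0.01-0.09 in 0.01 steps, and 0.11. The upper values matter most: 0.04-0.11 adds about 0.15 to stem and leaf stalk F1 relative to no augmentation, while 0.01 or less adds almost nothing.
4. Retain settings that look ruined. Most organ shapes are lost by 0.05, well within the useful range.
5. Run every setting five times, beginning with 0.08, because scores vary between runs.
6. Use the σ with the highest average validation stem F1 for your final model.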